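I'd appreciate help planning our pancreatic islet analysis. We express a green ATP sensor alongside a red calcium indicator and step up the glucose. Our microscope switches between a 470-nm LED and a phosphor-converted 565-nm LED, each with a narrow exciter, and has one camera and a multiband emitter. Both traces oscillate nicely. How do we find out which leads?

Secure the calcium channel before estimating any lag. Your 565-nm LED produces additional light near 425 nm that may slip past its exciter and light up the ATP sensor. The multiband emitter would admit that fluorescence as apparent calcium, making the traces look more synchronous.

Install a 450-nm longpass on that LED. Because the leak's size depends on your setup, image islets containing only the ATP sensor with and without it. Signal loss beyond the filter's normal attenuation calls for new recordings. Unmix and compare timing only once violet is blocked.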